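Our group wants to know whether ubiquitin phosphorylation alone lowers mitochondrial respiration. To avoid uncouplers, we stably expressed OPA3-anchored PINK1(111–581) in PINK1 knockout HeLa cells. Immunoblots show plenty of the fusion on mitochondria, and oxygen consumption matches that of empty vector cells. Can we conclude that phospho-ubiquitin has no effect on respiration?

That conclusion needs two links: the protein must activate, and it must then make phospho-ubiquitin. Activation tracks delivery through the TOM complex and an intact helix, beginning at Ile111, that contacts the C-terminal extension. Anchoring skips TOM, so abundant protein may yield no detectable phosphorylation, even with an uncoupler. Unchanged respiration could therefore mean that you never supplied the signal.

Findings differ among laboratories, and some see anchored fusions recruit Parkin, so check directly. Blot phospho-Ser65 ubiquitin beside depolarized wild type and kinase-inactive D384A. If yours resembles D384A, your question remains untested.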